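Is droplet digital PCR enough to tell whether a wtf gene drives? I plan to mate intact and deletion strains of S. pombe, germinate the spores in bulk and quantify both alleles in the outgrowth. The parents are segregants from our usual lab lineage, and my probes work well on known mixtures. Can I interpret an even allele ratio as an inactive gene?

Allele ratios among survivors reflect protection as well as killing, whatever instrument measures them. Even within one lineage, an ordinary cross can convert a wtf paralog into an antidote against your driver. If both parents carry it, strong drive can read as 50:50.

Before mating, fully sequence the closest paralogs, especially antidote-only ones, in both parents using unique flanking primers. Look for driver-derived tracts, particularly in the last exon. Delete suspects in both parents and compare crosses, since sequence alone proves nothing. Before declaring inactivity, test one integrated copy against empty vector in a divergent isolate.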